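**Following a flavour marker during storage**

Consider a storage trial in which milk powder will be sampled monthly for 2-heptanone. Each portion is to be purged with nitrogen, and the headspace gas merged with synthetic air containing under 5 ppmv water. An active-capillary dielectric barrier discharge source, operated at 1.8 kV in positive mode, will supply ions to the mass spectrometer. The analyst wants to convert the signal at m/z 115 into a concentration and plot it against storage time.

The signal at m/z 115 depends on water as well as on heptanone. In humid gas the ketone mainly forms intact MH⁺, whereas in very dry gas it mostly fragments. Powder may release some moisture, but the amount needed to prevent fragmentation is unknown. Dry standards and samples of changing moisture could therefore respond differently, creating a false storage trend.

Supply the water deliberately. Pass 850 sccm of carrier air through pure water, keep the total flow at about 1100 sccm, and equilibrate for no less than 8 minutes. Record a blank and a heptanone standard from m/z 10 upward, confirming that MH⁺ is the main product. Hydrates are normal, and proton-bound dimers appear at higher concentrations, so calibrate across the full working range.

Hold the water temperature and flows steady, and verify that standards and samples reach the source at matching humidity. The resulting gain in precision has yet to be quantified, so estimate repeatability from replicate purges. Use this humidified arrangement at every time point, beginning with month zero.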